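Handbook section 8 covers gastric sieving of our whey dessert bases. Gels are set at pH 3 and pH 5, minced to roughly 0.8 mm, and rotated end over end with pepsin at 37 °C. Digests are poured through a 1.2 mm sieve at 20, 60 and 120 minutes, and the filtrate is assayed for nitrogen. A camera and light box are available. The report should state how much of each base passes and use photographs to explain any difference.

Photograph the undisturbed digest before diluting anything. Sticky pH 3 mince can form clumps that survive rotation and stay on the sieve, while equally fine pH 5 mince can pass completely. Dispersed or undigested samples miss those clumps and overpredict passage.

1. Photograph the fresh mince both undiluted and dispersed to establish its starting size.
2. Sacrifice separate imaging and sieving tubes at each time, so that handling for one measurement cannot alter the other.
3. Pour the imaging tube gently into a wide dish and photograph it immediately in its own fluid, with a scale. Do not dilute, stain, rinse or brush it, because this can break clumps. Tilt the dish to see which pieces move together.
4. Turn watershed splitting off and measure each clump as one object, since the sieve retains it whole. Calculate d = 2√(area/π) and report the share of total area in objects above 1.2 mm.
5. Dilute, disperse and rephotograph the same material. Divide the intact area-weighted median diameter by the dispersed one. A ratio above one, beyond replicate scatter, suggests clumping. Use a nonsticky gel to gauge accidental overlap.
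6. Sieve the other tube and photograph the residue before rinsing. Keep rinses minimal and identical, and test whether extra rinsing raises passage. Residue that disperses into fragments below 1.2 mm points to clumping.
7. Calculate passage as 100 × blank-corrected filtrate nitrogen / initial gel nitrogen. Weigh aliquots promptly, because evaporation inflates the result.
8. Measure free amino groups, since a late rise in passage may reflect clumps separating rather than proteolysis. Track pH too, because the pH 5 gel can raise it and suppress pepsin.
9. State the mixing method, because stronger agitation may remove the retention.

The clumping explanation rests on limited, largely visual evidence, and paired imaging is untested. Pilot it on both bases first.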